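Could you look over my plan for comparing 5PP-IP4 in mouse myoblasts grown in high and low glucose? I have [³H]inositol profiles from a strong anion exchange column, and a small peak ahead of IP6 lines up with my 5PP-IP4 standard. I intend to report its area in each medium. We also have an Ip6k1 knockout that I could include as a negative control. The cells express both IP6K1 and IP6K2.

Your proposed control still has IP6K2, so it can go on making pyrophosphates. That matters because matching a standard does not establish purity. Another species appears to run with 5PP-IP4, and you need cells without any IP6K to estimate its contribution. Using the whole area would overstate 5PP-IP4, although the peak may well be mostly IP6K-dependent without any treatment to block turnover.

First, delete Ip6k2 as well, and verify that you cannot detect IP6K3, IP7 or IP8. Grow parental and double-knockout cells side by side at each glucose concentration, labeling for about five days in inositol-free medium with dialyzed serum. Extract in cold 1 M perchloric acid and count the lipid fractions too.

Next, add a second standard by incubating recombinant IP6K1 with labeled IP6 and ADP. The product, I(2,3,4,5,6)P5, marks a separate peak just before 5PP-IP4, which in cells could also be the enantiomer I(1,2,4,5,6)P5. Run both standards and take narrow fractions across this stretch. Give each peak its own integration window, because the earlier one can grow in the knockout and hide the drop in the later one.

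Then normalize each area to lipid counts. For each medium, divide the knockout value at the 5PP-IP4 position by the parental value from that experiment to obtain R. The IP6K-dependent share is about 1 − R. Multiply the normalized parental signal by this share, and compare the corrected amounts between media over at least three experiments.

List what remains in the knockout as unidentified. If deleting the kinases increases it, your corrected amounts will be too low. A DIPP phosphatase digest could test whether it contains a pyrophosphate.

Finally, do not borrow R from another cell type or medium. The evidence for a steep fall comes from a single pyrophosphate-rich human line, and myoblasts may differ.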